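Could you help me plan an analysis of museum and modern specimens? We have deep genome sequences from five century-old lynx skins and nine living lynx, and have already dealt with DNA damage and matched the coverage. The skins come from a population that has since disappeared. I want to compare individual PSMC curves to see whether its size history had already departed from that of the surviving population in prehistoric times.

Your comparison could hinge on a false recent peak, so settle the time intervals separately for every lynx. Subdividing the first interval removes such peaks in some genomes and introduces them in others. Identical settings alone therefore cannot guarantee a fair comparison.

Fit all fourteen animals with the unsplit `-p "4+25*2+4+6"` and with both `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`, keeping other options constant. The unsplit fit is your control for peaks caused by subdivision.

Superimpose each animal's fits and retain the one in which isolated intervals rise least above their higher neighbor. Hide the museum and modern labels while choosing, and do not count wide rises as faults. A lone peak found in all three fits remains unresolved.

Confirm that the older portions match, then bootstrap the retained fits. Claim a recent difference between populations only if it also shows with one pattern applied to both. Publish the rule, choices and alternatives.

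This rule has limited validation, so check the living animals with SMC++. Roughly the latest thousand generations remain beyond PSMC's reach.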